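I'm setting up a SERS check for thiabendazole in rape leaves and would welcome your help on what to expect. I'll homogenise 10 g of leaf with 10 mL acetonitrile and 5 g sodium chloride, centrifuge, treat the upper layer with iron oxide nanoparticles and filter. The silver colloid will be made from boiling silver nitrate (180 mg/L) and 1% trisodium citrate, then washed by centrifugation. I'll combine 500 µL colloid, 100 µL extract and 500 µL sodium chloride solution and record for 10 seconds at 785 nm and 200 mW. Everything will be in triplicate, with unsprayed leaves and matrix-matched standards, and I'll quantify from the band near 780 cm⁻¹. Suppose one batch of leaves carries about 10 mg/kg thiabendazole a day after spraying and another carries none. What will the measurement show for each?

Let's follow the amount first. With good recovery, 10 mg/kg gives about 10 mg/L in the acetonitrile and 0.9 mg/L, or 4.5 µM, in the final mixture. Thiabendazole binds silver well through its nitrogen and sulfur, so that should be comfortably detectable on aggregated colloid.

Could the colloid supply the band itself? Citrate has features near 800, 950 and 1400 cm⁻¹, and we can't assume perfect blank subtraction because thiabendazole displaces it. However, washing removes free citrate, and chloride displaces much of the bound remainder. To mislead us, that weak residue would have to rival a strong analyte band at 780 cm⁻¹, which is unlikely and would be evident in the unsprayed extract.

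We also have leaf components competing for silver, but matrix-matched standards share that suppression. If they are spiked after cleanup, extraction losses won't cancel, so we could read somewhat low without losing detection.

We should therefore see a clear band near 780 cm⁻¹ in the sprayed batch, supported by bands near 1010, 1280 and 1580 cm⁻¹, and reading roughly 10 mg/kg subject to recovery and calibration range. The untreated batch should show only colloid and leaf background, with thiabendazole undetected.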